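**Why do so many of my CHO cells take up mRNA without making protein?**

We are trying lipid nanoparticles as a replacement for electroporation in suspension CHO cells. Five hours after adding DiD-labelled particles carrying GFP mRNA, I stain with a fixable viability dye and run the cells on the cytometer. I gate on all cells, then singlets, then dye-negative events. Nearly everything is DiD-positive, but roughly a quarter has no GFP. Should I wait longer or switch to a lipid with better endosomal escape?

**Best answer**

First find out whether those cells are healthy. Within hours, lipid nanoparticles can produce damaged cells with reduced forward scatter (FSC), nearly normal particle signal and almost no expression. An amine-reactive fixable dye may miss about half of them, and a broad gate lets those through.

1. Remove debris and doublets, then plot FSC against side scatter for treated and untreated cultures. If treatment adds a population with lower FSC and similar side scatter, gate it separately.
2. Stain an unfixed aliquot with 5 µg/mL propidium iodide (PI) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature in the dark. Dilute with binding buffer and acquire without washing. If colours clash, use parallel cultures given unlabelled particles with non-fluorescent cargo.
3. Count cells as live only if they are in the main scatter population and negative for both stains. Trust your fixable dye alone only if it agrees with these stains on particle-treated cells. A heat-killed control cannot show that.
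4. Display your DiD-positive, GFP-negative events on the scatter plot. This is the deciding step. Those in the low-FSC, PI/Annexin-positive population are damaged or dying. Delay or poor escape is worth considering for those in the healthy population.
5. Report frequency, uptake and expression for each population so that toxicity stays visible.
6. Repeat at every dose and time, with absolute counts. Negative cells can be lost from the culture, which looks like catching up.

If d is the damaged fraction of singlets and e is the fraction of singlets your dye removes, damaged cells form (d − e)/(1 − e) of your current live gate.

The scatter shift is known from a few cancer lines, and the dye shortfall only from HeLa with eFluor 450 at 1:2,500, so CHO may differ. If scatter is unchanged and the stains agree, keep your usual gates.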